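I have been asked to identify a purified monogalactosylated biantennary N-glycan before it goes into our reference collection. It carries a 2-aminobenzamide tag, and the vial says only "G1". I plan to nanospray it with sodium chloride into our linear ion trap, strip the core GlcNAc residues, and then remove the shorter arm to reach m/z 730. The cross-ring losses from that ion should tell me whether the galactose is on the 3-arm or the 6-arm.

A quick reading could put "3-G1" on a vial of pure 6-G1. If this is the 6-isomer, my plan removes its 3-arm last, and the losses of 60, 90 and 120 Da will come out near 4:6:1. The tallest peak would tempt me toward a 1→3 linkage, while comparison with the familiar 1→6 ratio of 5:3.5:1 could make the vial look mixed.

What matters is how far the 90 Da loss leads. I will require m/z 640 to be at least five times as intense as each of m/z 670 and 610 before accepting 1→3.

I also need to make m/z 730 the other way, taking off the shorter arm first and the core last. A change from about 4:6:1 to about 5:3.5:1 identifies 6-G1. Fivefold dominance of m/z 640 in both spectra identifies 3-G1. With any other outcome, I will leave the label alone, look for fragments of equal mass, and calibrate with both known isomers before calling the contents a mixture.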